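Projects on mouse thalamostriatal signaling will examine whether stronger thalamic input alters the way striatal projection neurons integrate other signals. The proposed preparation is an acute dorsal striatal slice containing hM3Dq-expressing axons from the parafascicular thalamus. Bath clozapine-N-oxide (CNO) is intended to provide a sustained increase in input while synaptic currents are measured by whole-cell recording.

Establish the sign of the drug effect before collecting integration data. An excitatory receptor on an axon does not guarantee more output: at rat ventromedial prefrontal terminals in basolateral amygdala slices, hM3Dq with CNO can leave evoked currents at roughly two-thirds of baseline. The outcome varies among laboratories, and this mouse pathway needs its own test.

1. **Prepare two groups of mice.** Give one channelrhodopsin plus hM3Dq and the other channelrhodopsin alone, then wait about six weeks. The second group is essential because it reveals changes that do not require the receptor.
2. **Exclude the thalamic cell bodies from the slice.** Their excitation would confuse a measurement of terminal effects.
3. **Record at −70 mV in picrotoxin, aiming for about 100 pA.** Picrotoxin blocks fast inhibition, and a submaximal response has room to move either way.
4. **Deliver light pulses in pairs, 50 ms apart, every 30 seconds.** The first response tracks synaptic strength, and the pair gives a clue about release.
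5. **Obtain five stable minutes before adding 10 μM CNO.** Alternate groups on an identical schedule so that slice age and recording time affect both equally.
6. **Average the last five drug minutes and compute 100 × (CNO − baseline)/baseline.** This expresses each cell's change against its own starting size, with negative values showing weakening.
7. **Divide the second response by the first.** A larger ratio accompanying a smaller first response points toward reduced release, though it is not proof.
8. **Add vehicle-only recordings whenever controls shift.** Rundown will persist without the drug, whereas an off-target effect requires it.

For unchanged or weakened transmission, try optogenetic stimulation of the terminals first, keeping activation of retrogradely targeted cell bodies in reserve. Either may engage collaterals and must be validated separately.

Approve CNO for the integration experiments only when currents increase in receptor-expressing slices and not in controls.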